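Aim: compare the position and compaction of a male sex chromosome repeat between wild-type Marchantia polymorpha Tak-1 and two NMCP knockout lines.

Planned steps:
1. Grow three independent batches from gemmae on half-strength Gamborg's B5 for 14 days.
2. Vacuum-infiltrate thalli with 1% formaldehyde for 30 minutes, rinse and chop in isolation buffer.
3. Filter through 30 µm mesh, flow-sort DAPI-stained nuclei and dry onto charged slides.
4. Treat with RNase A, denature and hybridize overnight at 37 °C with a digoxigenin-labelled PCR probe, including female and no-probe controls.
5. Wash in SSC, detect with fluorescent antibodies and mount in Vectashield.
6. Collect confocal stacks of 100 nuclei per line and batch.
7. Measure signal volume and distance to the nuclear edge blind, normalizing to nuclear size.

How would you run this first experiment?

This comparison needs the repeat to be detectable in every line. An abundant target should be bright, but could 1% formaldehyde hide it in nuclei lacking a lamina protein? Crosslinking can hinder hybridization, and mutant chromatin may respond differently, although principles alone would not predict a failure.

Such a failure has, however, been observed experimentally. With a digoxigenin-labelled PCR probe and antibody detection, as planned here, routine fixation can abolish this repeat's signal in Marchantia NMCP knockouts. Wild-type nuclei still give signal, and protein immunostaining works at 1%, so success with either offers no reassurance. At 0.1% formaldehyde, the repeat is visible in both genotypes. Directly labelled oligos may tolerate more fixation, and other loci may differ, since the evidence is narrow and the cause unknown.

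Your design matches the conditions in which the signal is lost. I would fix all three lines in 0.1% formaldehyde, or 125 µL of 16% stock per 20 mL, for 30 minutes. Before measuring volumes and distances, confirm in the first batch that a high, similar fraction of nuclei in each line are intact and show signal.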